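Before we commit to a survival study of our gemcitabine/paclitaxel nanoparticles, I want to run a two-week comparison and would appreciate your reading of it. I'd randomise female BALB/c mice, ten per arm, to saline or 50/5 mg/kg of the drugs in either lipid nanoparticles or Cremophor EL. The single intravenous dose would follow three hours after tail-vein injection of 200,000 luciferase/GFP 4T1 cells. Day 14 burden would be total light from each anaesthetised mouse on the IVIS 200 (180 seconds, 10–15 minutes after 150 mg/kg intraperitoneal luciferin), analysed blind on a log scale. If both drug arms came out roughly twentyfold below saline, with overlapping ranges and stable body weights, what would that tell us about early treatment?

The light comes from living, luciferase-expressing cells supplied with luciferin, oxygen and ATP, so I would first ask whether treatment could dim them without reducing their number. Two weeks after one dose, the drugs should have largely cleared, and a lasting twentyfold suppression of light per cell is implausible. Differences in depth or luciferin delivery are also unlikely to produce that gap consistently. If treatment did nothing, all three arms should look alike.

BALB/c mice can mount immune responses against luciferase and GFP, which could reduce signal or favour cells that have lost the reporter. All arms receive the same cells, though, so this would need to act far more strongly after treatment to explain your result. It matters more for a long survival study.

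The measurement range deserves a look too. Saturation of saline mice at 180 seconds would understate the benefit, while treated mice near background could conceal a difference between formulations. Neither would create the reduction, and both are visible in the raw images.

I would read the result as good evidence that one early dose, in either formulation, substantially reduces day 14 tumour burden, mainly in the lungs, without toxicity severe enough to affect weight. At three hours you are treating newly lodged cells, so this shows suppression of colonisation or early outgrowth and does not establish activity against established metastases. Overlapping ranges show neither a nanoparticle advantage nor equivalence. A survival study is justified with the Cremophor arm retained, bearing in mind that twentyfold is only about four doublings and may mean a modest delay.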